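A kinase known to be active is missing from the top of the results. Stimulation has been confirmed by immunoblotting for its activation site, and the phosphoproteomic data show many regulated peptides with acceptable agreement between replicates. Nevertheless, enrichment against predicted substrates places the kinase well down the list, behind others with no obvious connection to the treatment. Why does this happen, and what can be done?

Most likely the predicted substrate set is a poor match for what the kinase really phosphorylates in your cells. Predictors rely heavily on short motifs, so a few responding targets get diluted by many false ones, while unrelated kinases with similar motifs take the credit.

The quickest test is to pull out ten or so well-established substrate sites, for example from PhosphoSitePlus, and inspect their fold changes.

- If they rise, the library is the problem. Rerun with documented substrates alone, then add only the top few percent of predictions. Check which sites drive the higher-ranked kinases too, and report them as a group if they largely share the same ones. Stricter cutoffs usually separate kinases, but for GPS 5.0 tyrosine kinases they can increase overlap between distant relatives, possibly because top scores fall on the same well-studied sites. For those, start at low stringency and compare overlap across cutoffs.
- If few were measured, coverage is limiting. Scores based on fewer than about five sites are unstable, and tyrosine kinases are especially poorly covered without phosphotyrosine enrichment. Look for sites detected only after stimulation, since missing-value filters often discard the best responders.
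- If they rise but the kinase still ranks poorly with documented substrates, check the mapping and scoring. Isoform numbering and kinase aliases can silently break matches, so match on flanking sequence. Use signed statistics, the correct contrast direction and your quantified sites as background. Many scores also favour large sets, so compare mean fold changes alongside significance.
- If they are measured but flat, consider timing and biology. Activation-site phosphorylation doesn't guarantee substrate turnover, and downstream sites may peak later or be rapidly dephosphorylated. Blot a direct substrate over a short time course, ideally including the lysates used for mass spectrometry.

Your kinase needn't come first for the analysis to be working, because downstream kinases often amplify the signal and leave a larger footprint. A significant score in the right direction is good support. If it remains ambiguous, compare stimulation with and without a selective inhibitor to define the dependent sites in your own system, and avoid tuning thresholds simply until the expected answer appears.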